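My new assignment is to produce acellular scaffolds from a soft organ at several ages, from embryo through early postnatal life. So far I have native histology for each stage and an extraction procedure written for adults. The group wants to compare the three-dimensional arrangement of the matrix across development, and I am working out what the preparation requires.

Each image I collect will arise from two things: the original architecture and whatever happens when the cells leave. Young matrix can slump even in brief, dilute NaOH, so preparation damage could masquerade as a developmental trend.

My priority is therefore to crosslink before any lysis. I'll bathe fresh organs for 5 minutes in room-temperature 5 mM EDC hydrochloride, newly made in 0.1 M MES, pH 4.7, without competing amines or carboxylates. This should secure the matrix while leaving cells extractable, which aldehydes would not.

Afterward come acetone with one change, 10 mM NaOH just to transparency, and DNase I (about 500 U, 37°C). Acetone and DNase each take 30 minutes for embryos or 2 hours for newborns. I'll agitate, rinse in ultrapure water between baths, wash three days in antibiotic PBS, and equilibrate 4 hours in medium.

These conditions rest on qualitative mouse pancreas images. Using native and uncrosslinked controls at every age, I'll pick the mildest exposure that keeps spaces open and basement membranes whole while clearing nuclei, cytoplasm and membrane proteins.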